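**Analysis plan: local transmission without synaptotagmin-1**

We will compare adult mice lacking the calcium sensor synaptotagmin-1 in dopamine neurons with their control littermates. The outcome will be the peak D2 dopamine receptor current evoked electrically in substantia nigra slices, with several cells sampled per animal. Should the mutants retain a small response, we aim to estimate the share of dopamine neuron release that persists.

The natural first calculation is mutant amplitude as a percentage of control. In a different mutant, that figure leaves out something important. Nigral slices from mice lacking Munc13 release proteins in dopamine neurons reversibly lose around half their evoked D2 current to the α2 adrenergic agonist UK14,304, whereas controls lose around a sixth. If our line is similar, we could credit dopamine neurons with current whose source is uncertain. We will therefore measure its sensitivity directly in both genotypes, budgeting about 16 additional minutes per cell.

1. We will clamp dopamine neurons at −55 mV under AMPA, NMDA, GABA-A and GABA-B blockade. Each minute, we will deliver five 250 µA pulses at 40 Hz. The mean of three stable peaks will define baseline.
2. After eight minutes in 1 µM UK14,304, the mean of three steady peaks will define the drug-resistant amplitude.
3. After eight minutes in the α2 antagonist idazoxan at 1 µM, three further peaks will be averaged to assess recovery.
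4. If there is no reduction, the ordinary percentage will stand. If there is a reversible one, we will publish baseline and drug-resistant amplitudes and term the difference α2-sensitive.
5. We will then try 100 × mean mutant amplitude / mean control amplitude, both in agonist. Cells will be averaged within mice, and mice bootstrapped for confidence intervals.

A coauthor asks, "Can we trust that last number as the real release? And what if the drug test doesn't work cleanly?"

The sequence measures α2 sensitivity without identifying the source, and the percentage in agonist has not been validated as a truer index of release. It could undercount if the drug inhibits dopamine neurons themselves. If currents fail to recover, we will suspect deterioration and run vehicle controls before interpreting the loss. If they recover, we will print the two percentages side by side with their underlying amplitudes.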